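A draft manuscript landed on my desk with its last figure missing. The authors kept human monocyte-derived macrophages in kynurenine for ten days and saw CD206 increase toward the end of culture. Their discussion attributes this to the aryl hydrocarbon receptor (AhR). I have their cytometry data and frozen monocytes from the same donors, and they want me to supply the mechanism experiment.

The ten-day wait bothers me. Macrophages can make quinolinate from kynurenine, so the draft may be crediting the starting material for its product's work. Even a successful AhR blockade would leave that unresolved.

I will split each donor's cells among vehicle, kynurenine and matched quinolinate, starting at 20 µM, then split each arm again with or without UPF648 to inhibit kynurenine 3-monooxygenase. What matters most is whether the inhibitor silences kynurenine yet leaves quinolinate effective. Mass spectrometry of cells and supernatant must show that quinolinate synthesis really fell.

The evidence for this route is mostly from mouse cells, so I cannot assume its timing. I will sample early and late, expecting quinolinate to move CD206 first.

If the bypass works, I will check T-cell suppression and test the proposed NMDA receptor/Foxo1/PPARγ pathway, adding knockdown because drugs supply most of the receptor evidence. That still would not exclude some role for AhR. If these cells make no quinolinate, or ignore a confirmed block, direct signaling or a different metabolite becomes my better bet.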